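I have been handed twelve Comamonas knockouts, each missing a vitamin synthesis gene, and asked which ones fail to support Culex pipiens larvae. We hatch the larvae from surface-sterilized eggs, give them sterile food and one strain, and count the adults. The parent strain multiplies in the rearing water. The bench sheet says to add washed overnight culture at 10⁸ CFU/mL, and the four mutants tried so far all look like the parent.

A quick report would call those four pathways dispensable, and it could be wrong about every one. Larvae digest bacteria. That many broth-grown cells probably deliver the very nutrients the mutants cannot make, enough to hide a substantial defect entirely.

I want the bacteria to build their biomass on the larval food, so I will start all twelve near 10³ CFU/mL, including the four that passed. First I'll try the parent at 10³, 10⁴, 10⁶ and 10⁸ beside germ-free controls, and keep the lowest dose that reliably gives adults. I'll wash the cells, plate the inocula and keep rations identical. The 10⁸ treatment stays as a rescue comparison.

What if a mutant just grows badly? I'll count CFU in the water over time and in washed larvae, including fourth instars. Fewer adults with normal counts suggests a metabolic contribution, which I'll confirm by complementation. Low counts leave it unresolved and call for intermediate doses.

The support for this is narrow and comes from E. coli in Aedes, so my two doses will show whether it carries over.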